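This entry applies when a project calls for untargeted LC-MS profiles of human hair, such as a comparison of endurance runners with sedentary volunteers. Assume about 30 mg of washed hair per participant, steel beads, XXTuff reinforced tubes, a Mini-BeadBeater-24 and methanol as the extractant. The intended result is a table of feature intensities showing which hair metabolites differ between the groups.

Each sample needs two tubes, one for milling and one for extraction. Extracting in the milling tube saves powder but adds contamination, and blank filtering can then remove real metabolites that overlap with it. Steps 4 and 5 are essential, while the other settings are our working defaults.

1. Rinse the milling tubes three times with 1 mL of methanol. Wash the beads three times with water and three times with isopropanol, then dry everything. This reduces surface residue but does not replace the transfer.
2. Dry the hair under vacuum to constant mass, allowing about five hours. Hair holds water even when it feels dry, and this would inflate its weight.
3. Snip it into pieces of about 1 cm and mill dry with three beads for about 30 seconds. Longer runs on this instrument yield no additional features.
4. **Transfer the dry powder to a clean, tared Eppendorf tube.** Keep the beads out, and never scrape or rinse the milling tube into the sample. Scratched plastic is the likely source of the contaminants, and this step leaves both it and the beads behind.
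5. **Weigh the powder before adding solvent.** Some always stays in the first tube, so the starting hair weight overstates what you extract.
6. Add 1 mL of methanol and sonicate on ice for one hour to extract the metabolites. Centrifuge to remove solids, dry the supernatant, and redissolve it in 100 µL of 1:1 acetonitrile and water for injection.
7. Process hair-free blanks in parallel, including milling and a mock transfer, because a little contamination may persist.
8. Exclude features whose raw intensity is less than three times that of the blank, since background could account for much of their signal.
9. Divide each retained intensity by the mass from step 5 to correct for differing powder recovery. Use this normalized table for the group comparison.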